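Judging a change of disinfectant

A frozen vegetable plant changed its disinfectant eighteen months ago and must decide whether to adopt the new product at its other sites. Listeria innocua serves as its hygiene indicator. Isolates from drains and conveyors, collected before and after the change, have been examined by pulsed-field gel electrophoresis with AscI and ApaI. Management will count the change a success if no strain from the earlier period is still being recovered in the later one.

The verdict depends on which isolates enter the comparison. An entire L. innocua clone, even the dominant resident, may be untypeable with ApaI. Demanding two profiles would hide its survival and flatter the disinfectant. Therefore, group all acceptable AscI patterns first. Give each ApaI failure one more attempt with a new plug and a control that ApaI digests. When the control cuts, and that plug yields to AscI but again resists ApaI, define the type as its AscI pattern plus "ApaI non-typeable". Compare the periods with these types included, checking representative matches by sequencing.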